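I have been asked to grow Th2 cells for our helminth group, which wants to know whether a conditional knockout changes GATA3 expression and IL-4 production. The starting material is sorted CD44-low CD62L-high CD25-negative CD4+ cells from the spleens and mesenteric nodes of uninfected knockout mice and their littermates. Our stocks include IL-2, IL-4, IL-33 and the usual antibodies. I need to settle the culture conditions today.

I will activate these cells with anti-CD3/CD28, because they need a T cell receptor signal to differentiate at all.

Those antibodies would worry me if the donors were two weeks into a helminth infection and I wanted tissue-resident-like ST2+ cells. Th2 cells primed in the animal acquire that phenotype in IL-2 plus IL-33, and stimulating the receptor again cuts their frequency and number. My donors are uninfected, though, and the sort selected naive cells. There is no earlier priming to build on, so IL-2 and IL-33 alone would do very little. The question is also about ordinary Th2 differentiation, which standard polarization addresses directly.

I will therefore coat wells with anti-CD3 and add anti-CD28, IL-2, IL-4 and anti-IFN-γ at our usual concentrations. Both genotypes will start at the same density. After three days I will move the cells to uncoated wells with fresh cytokines. On day five I will count viable cells, stain for GATA3 and measure IL-4 after PMA/ionomycin with a secretion inhibitor. Cells activated without polarizing reagents will provide the baseline.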